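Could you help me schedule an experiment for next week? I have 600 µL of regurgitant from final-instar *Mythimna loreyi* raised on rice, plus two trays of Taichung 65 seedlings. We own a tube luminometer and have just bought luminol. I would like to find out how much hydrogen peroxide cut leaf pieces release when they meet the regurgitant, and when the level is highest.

Set aside Monday night for dialysis against cold water, using 3.5 kDa cut-off tubing. Raw regurgitant from this species inhibits luminol's glow even when diluted 500-fold, so you could miss the whole burst. Skip heat treatment, which probably won't remove the inhibitor, and extra dilution, which weakens your stimulus.

On Tuesday, give rested leaf pieces the tubing's contents at 1:100 final, with water on a parallel set. Sample before dosing, then after roughly one, three and five hours. The resulting time course describes the response to the larger molecules that the membrane retains.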